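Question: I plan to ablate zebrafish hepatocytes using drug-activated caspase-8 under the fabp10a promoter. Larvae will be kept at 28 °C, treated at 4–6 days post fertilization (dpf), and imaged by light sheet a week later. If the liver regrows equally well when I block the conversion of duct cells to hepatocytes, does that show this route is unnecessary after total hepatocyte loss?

Best answer: "Total" assumes that a promoter is active in every target cell while the organ is still developing. Latecomers can slip past such tools. In freshly injured mouse heart, a reporter for fibroblast activation misses most activated cells, probably because it comes on slowly.

If young hepatocytes similarly escape, they could refill your liver, and you would wrongly dismiss the ducts.

For liver this is only a suspicion. In zebrafish acinar tissue, ablation during rapid growth at 5–7 dpf leaves about 6% despite strong promoter activity, whereas 7–9 dpf gives virtually complete loss and delayed recovery, apparently from progenitors. Find when hepatocyte proliferation drops, using 48-hour EdU labelling at successive ages, and pilot ablations on either side. Choose a window that leaves almost no hepatocytes, especially dividing ones, two to four days after washout.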